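A vesicle glows with an antibody against all forms of a protein, yet stays dark with one against its precursor. This suggests cleavage, but cells with no detectable cleaved protein look the same, possibly because folding or a partner conceals the precursor's site. Missing label can reflect poor access while the molecule remains whole.

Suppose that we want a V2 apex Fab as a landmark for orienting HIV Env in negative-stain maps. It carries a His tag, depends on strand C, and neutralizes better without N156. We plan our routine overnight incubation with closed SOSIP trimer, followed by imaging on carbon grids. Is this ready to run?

Here too, labeling depends on a site that surrounding protein could cover. The Fab corresponds to the precursor antibody, and adjacent protomers to the concealing partner. We risk seeing bare trimers and labeled single protomers, then rejecting the Fab for breaking Env apart, much as the dark vesicle was blamed on cleavage.

Better neutralization without N156 suggests that this Fab instead needs occluded-open Env, with protomers turned outward but still joined. Deleting that glycan can reveal whole complexes, so amend the plan.

1. Introduce N156Q, retaining N160 and stabilization elsewhere.
2. Check PGT145 binding before affinity purification, because some N156 mutants lose it. If it is weak and 2G12 binds, consider 2G12 followed by size exclusion.
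3. Verify intact trimers by EM before adding Fab, as non-native particles may increase.
4. Image mutant and parent with Fab, and adopt the landmark only if bound trimers appear.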